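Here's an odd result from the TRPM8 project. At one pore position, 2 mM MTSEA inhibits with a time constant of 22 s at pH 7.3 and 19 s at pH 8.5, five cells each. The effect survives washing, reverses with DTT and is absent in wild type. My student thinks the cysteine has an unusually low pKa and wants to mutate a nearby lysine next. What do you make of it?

I would hold off on the lysine. Your controls make a good case that the cysteine is modified, but the flat pH dependence doesn't yet establish a low pKa.

In a simple bimolecular reaction, a cysteine with a pKa of 8.5 should react about eight times faster at the higher pH, and your ratio would imply a pKa of roughly 6.5 or below. However, your apparent rate constants are only about 23 and 26 per molar per second, at least a thousandfold slower than for a freely exposed thiol. If this is already a thiolate, something is severely restricting the reaction.

There are three explanations I would test first:

- Most likely, another step sets the rate, such as slow exposure of the site during gating or slow reagent delivery. MTSEA may bind and then wait for the cysteine to become exposed, so 2 mM could be nearly saturating and extra thiolate would help little. Compare 0.1 and 2 mM at each pH. At pH 7.3, a bimolecular reaction should slow to about 440 seconds, so alternate sweeps with and without reagent to correct for rundown. If it slows much less, check solution exchange, then vary the open probability with menthol or voltage, since saturation alone doesn't prove a conformational step.
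- You may have less active reagent at pH 8.5. MTSEA hydrolyses faster there, and its amine partly deprotonates, changing both pore entry and membrane permeation. Dilute it from ice-cold water seconds before each application. Permanently charged MTSET avoids the amine problem if it reaches the site, although it also hydrolyses quickly.
- TRPM8 gating is itself pH sensitive, so altered accessibility could offset faster chemistry. Compare at matched activation and temperature. Also, if MTSEA reaches the site from the cytoplasm, the cysteine may never experience the bath pH. Adding 10 to 20 mM cysteine to the pipette tests that route.

Do the concentration test first, since it takes only a few cells. Fit the time constant against 1/concentration at each pH, leaving the intercept free. An intercept near 20 seconds means the rate was already near its ceiling, and your pH comparison says little about the pKa. If the intercept is negligible and the rate remains pH independent with fresh reagent, extend the measurements down towards pH 6, as far as proton inhibition allows. A low pKa predicts that the rate will finally fall. Then a lysine-to-glutamine mutation is worth making, and should shift that curve to higher pH.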